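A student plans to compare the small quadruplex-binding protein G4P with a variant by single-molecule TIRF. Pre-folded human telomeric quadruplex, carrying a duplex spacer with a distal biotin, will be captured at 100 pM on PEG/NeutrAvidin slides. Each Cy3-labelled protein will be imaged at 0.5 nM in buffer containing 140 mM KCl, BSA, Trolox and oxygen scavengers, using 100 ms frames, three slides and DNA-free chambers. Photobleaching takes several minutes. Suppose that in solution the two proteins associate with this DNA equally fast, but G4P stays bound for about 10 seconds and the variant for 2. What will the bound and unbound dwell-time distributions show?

The first thing to check is whether tethering changes what the proteins see. The duplex spacer holds the quadruplex several nanometres from its anchor, PEG limits surface contact, and 140 mM potassium keeps it folded. Any remaining hindrance should slow both small proteins similarly. To erase the comparison, the surface would have to shift their relative lifetimes about fivefold, which is unlikely with this construct.

The timescales also fit. Even a 2 second event spans 20 frames, and only about 5% of the variant's events will be shorter than one frame. Bleaching at roughly 200 seconds would shorten 10 seconds to about 9.5 and barely affect 2. Protein supply is ample too, since 20 µL at 0.5 nM holds about six billion molecules, against perhaps tens of millions of tethered DNAs.

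Waiting times may be long, however. For an illustrative association rate of 10⁷ to 10⁸ per molar per second, each DNA waits roughly 200 to 20 seconds between visits. Short movies would undercount long gaps, so record for many minutes and treat unfinished intervals as censored. Fresh protein keeps arriving, so bleaching doesn't limit movie length.

You should see approximately exponential bound-time distributions, with means near 10 seconds for G4P and 2 seconds for the variant. The unbound distributions should largely overlap, provided the active, labelled concentrations match. Mixed telomeric folds may add a minor second component, but the variant's roughly fivefold weaker affinity will appear as shorter stays with unchanged waits.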